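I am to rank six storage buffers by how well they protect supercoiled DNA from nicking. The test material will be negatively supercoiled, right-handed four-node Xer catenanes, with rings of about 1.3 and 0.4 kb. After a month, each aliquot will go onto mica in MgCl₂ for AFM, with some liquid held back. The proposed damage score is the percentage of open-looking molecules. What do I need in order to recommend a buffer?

First I need to see what known nicked and known supercoiled samples look like under our protocol. On mica with Mg²⁺, these catenanes can lie more open when supercoiled and bunch up when nicked. The proposed score could therefore have me recommending the worst buffer. Perhaps linking induces a positive loop that folds the large ring unless negative supercoiling opposes it, but I can check the score without settling that.

I'll divide a fresh supercoiled preparation, nick one half and take the other through the same incubation without enzyme. Both get the same cleanup, since purification might affect shape, and a gel to confirm their states.

For each, I'll put about 5 ng on mica in about 20 µl of 10 mM Tris, 25 mM MgCl₂ for 5 minutes. I'll wash and image in 20 mM HEPES pH 7.4, 3 mM NiCl₂, at 0.5–1 nm per pixel. The stored aliquots must be handled the same way. Counting supercoil crossings won't rescue the score, because this deposition sacrifices writhe.

With the filenames hidden, I'll score about 100 molecules per reference across three depositions. Crossing regions and their branches will sort them into open, taut, clustered, bow-tie and unclassified shapes. Topology goes in a separate column, and untraceable molecules stay in the shape count, or I would be discarding the very clusters I need to measure.

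If the supercoiled reference is clearly more compact, the proposed score can stand. If it is equally open or more so, I could try a 30-minute deposition in the nickel buffer, though I would have to show that this distinguishes the references. Since we'll have liquid left, in that event I'll run the aliquots beside the standards on a gel and recommend the buffer that preserves the largest supercoiled fraction.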